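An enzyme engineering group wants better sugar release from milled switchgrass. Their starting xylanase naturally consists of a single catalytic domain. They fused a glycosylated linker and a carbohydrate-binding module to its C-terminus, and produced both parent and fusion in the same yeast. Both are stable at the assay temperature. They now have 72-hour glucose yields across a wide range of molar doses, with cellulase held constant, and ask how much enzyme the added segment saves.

Start with how each curve arises. Xylanase removes xylan that obstructs the cellulases, so glucose rises with dose and eventually flattens. Suppose that, near a chosen yield, glucose depends on e × D, where D is molar dose and e is effectiveness per mole. Equal yields then require

e(parent) × D(parent) = e(fusion) × D(fusion).

Rearranging gives

R = e(fusion)/e(parent) = D(parent)/D(fusion).

Now ask whether the reference is fair. When a reference is made by removing only a binding module, its remaining glycosylated linker may lower e and enlarge R. Reports of this are inconsistent, and you would check by testing that reference with and without its linker.

Here the reference is a naturally single-domain enzyme. It has neither a dangling linker nor an artificial cut, so the ordinary two-protein comparison answers the question.

Interpolate both doses at several shared yields, avoiding the plateau, and calculate R with uncertainty from replicates. The molar fraction of enzyme saved is 1 − 1/R. Credit that saving to the whole added segment, at the solids loading tested.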